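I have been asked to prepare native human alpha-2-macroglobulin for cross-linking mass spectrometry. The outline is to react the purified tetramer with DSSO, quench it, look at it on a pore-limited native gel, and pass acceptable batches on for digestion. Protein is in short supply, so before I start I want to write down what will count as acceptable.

My instinct is to demand a single tetramer band, but that rule would cost me usable protein. DSSO-treated native A2M partly splits into dimers on these gels while eluting as a tetramer in size-exclusion chromatography (SEC). It is mostly intact in solution. Whether the dimers form during electrophoresis or a few are already free remains unsettled, and SEC won't tell me.

So I need column time, and I need to reserve protein for a solvent-only control. I'll run both samples at matched concentrations on Sephacryl S-300 HR in 20 mM HEPES-NaOH, 150 mM NaCl, pH 7.4.

If the control dissociates too, I must fix the preparation or column conditions before judging the reaction. If the control holds and too little treated tetramer comes back, I'll reject that batch and try less DSSO. If there is tailing, I'll keep only well-resolved intact fractions.

My acceptance rule will be enough material at the tetramer position, excluding shoulders. When I have that, I'll digest it, even with dimers on the gel.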